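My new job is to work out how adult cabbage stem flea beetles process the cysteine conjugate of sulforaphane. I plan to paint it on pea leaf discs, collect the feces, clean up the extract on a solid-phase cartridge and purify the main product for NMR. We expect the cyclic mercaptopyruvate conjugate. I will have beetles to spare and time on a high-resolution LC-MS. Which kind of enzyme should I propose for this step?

It is tempting to say aminotransferase, since that product, the 4-hydroxy form, lacks the cysteine nitrogen. But these beetles also yield a 4-amino analogue that keeps the nitrogen, and it partly becomes the hydroxy form during solid-phase extraction and preparative HPLC. Nobody has quantified how much. My NMR sample could therefore have lost its nitrogen on my bench.

First I will run crude extract by LC-MS beside a control from beetles on unpainted discs. The hydroxy form has [M−H]− 296.009. The amino form is 0.984 Da lighter, at 295.025, and elutes earlier on reversed phase.

If it is there, I will feed the [¹³C₃,¹⁵N]cysteine conjugate. The amino form gains four daltons and the hydroxy form three. That puts both at m/z 299, so I will assign them by retention time.

To isolate the amino form, I will freeze-dry the extract, re-extract with pure water, remove the co-eluting nitrile with dichloromethane, run preparative HPLC and freeze-dry again, expecting some conversion anyway. Then I will reinject the fraction over time. Hydroxy form rising as amino form falls shows conversion.

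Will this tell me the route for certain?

No. A missing amino peak could mean that it has already converted, and retained nitrogen does not reveal which route makes most of the hydroxy form. Nor can I blame purification for everything, since stored, acidified crude extracts already hold plenty of hydroxy form. How much arises inside the beetle is unknown.

The amino form may come from enzymatic oxidation, with transamination possibly running alongside. The first thing to try is whether tissue extracts need a keto acid or oxygen to make each product, bearing in mind that some oxidations need no oxygen. I will report that my hydroxy amounts may include converted amino form, and propose both routes until an enzyme assay separates them.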